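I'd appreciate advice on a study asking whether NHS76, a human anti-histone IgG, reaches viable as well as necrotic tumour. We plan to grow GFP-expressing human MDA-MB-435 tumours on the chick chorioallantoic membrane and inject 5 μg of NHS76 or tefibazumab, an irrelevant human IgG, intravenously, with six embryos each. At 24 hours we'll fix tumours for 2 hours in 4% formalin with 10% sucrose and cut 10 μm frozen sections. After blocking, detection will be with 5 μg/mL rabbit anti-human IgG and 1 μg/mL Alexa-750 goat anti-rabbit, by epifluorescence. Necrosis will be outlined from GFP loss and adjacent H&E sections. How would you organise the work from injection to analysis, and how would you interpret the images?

You are detecting human IgG in human tumour, so direct binding by the detection antibodies deserves a thought. However, these cells are not a meaningful source of IgG, and chick IgY cross-reacts poorly. Any background will also appear in the tefibazumab tumours, so it cannot explain an NHS76 excess.

Randomise embryos with similar tumours, inject equal volumes, and harvest at 24 hours. Rinse, fix, freeze and cut serial sections at several depths. Stain both groups together and image GFP and Alexa-750 at fixed exposures. Outline viable and necrotic regions blind to treatment and antibody signal, then measure mean intensity in each, treating the embryo as the replicate.

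Compare like regions between groups, since any IgG can pool in necrosis. NHS76 above control only in necrotic areas indicates necrosis-restricted targeting. An excess in GFP-positive, histologically intact tissue, away from necrotic borders and vessel lumens, shows that it reaches and is retained in viable tumour, though not necessarily inside cells. Equal signal in both groups suggests passive accumulation or background.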